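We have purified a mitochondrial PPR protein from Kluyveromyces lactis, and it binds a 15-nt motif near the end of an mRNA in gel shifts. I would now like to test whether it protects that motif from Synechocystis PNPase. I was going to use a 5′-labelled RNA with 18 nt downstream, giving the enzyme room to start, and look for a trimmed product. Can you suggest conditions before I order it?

Change the RNA first: stop 0–1 nt after the motif, leaving a 3′ hydroxyl. Once engaged on a tail, even one of about 8 nt, PNPase may displace your protein and make a true site look unprotected. Keep 0–2 nt upstream, and include the longer native motif if one exists.

Mix trace RNA with about 1 µg protein in 15 µL and leave it on ice for 20 minutes. Add 0.2 µg PNPase, with magnesium and phosphate at 2 mM each, for 30 minutes at 25°C.

Your readout is full-length RNA relative to a protein-only reaction. Protection may be partial, with no trimmed product. Require increasing survival with dose, degradation with BSA, and no protection of a comparable nonbinding RNA. If nothing survives, gel-shift that exact RNA before abandoning the motif.

To locate the boundary afterwards, try Dis3 with about 9 nt upstream and 12 nt downstream, expecting 27–29 nt.

Displacement is inferred from a single protein, and findings across labs are mixed. Running your original design in parallel will show whether the tail matters for yours.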